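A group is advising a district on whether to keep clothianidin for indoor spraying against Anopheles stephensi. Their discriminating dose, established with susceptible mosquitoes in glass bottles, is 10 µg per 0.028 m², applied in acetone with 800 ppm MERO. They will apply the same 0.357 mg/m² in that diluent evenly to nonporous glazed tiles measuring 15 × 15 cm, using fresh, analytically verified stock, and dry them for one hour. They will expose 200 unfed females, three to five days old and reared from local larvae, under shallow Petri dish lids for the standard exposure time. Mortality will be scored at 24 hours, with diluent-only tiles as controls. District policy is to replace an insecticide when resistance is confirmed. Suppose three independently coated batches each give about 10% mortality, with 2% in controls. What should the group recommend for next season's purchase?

Mortality of 10% against 2% in controls corrects to about 8%, far below the usual 90% threshold for confirming resistance. Sampling error cannot bridge that gap with 200 females. Verified fresh stock and three separate coatings make degraded insecticide or a single bad preparation unlikely, and the mosquitoes are of suitable age and feeding state. Clothianidin can kill slowly, but scoring at 24 hours is normal when MERO is included.

The threshold has meaning, however, only where the exposure would kill nearly all susceptible mosquitoes, and that was established in bottles. The arithmetic transferring the dose to tiles is correct, but does the same mass per square meter deliver the same amount to a mosquito? A bottle is coated throughout, whereas an untreated lid offers somewhere to rest, even if its shallowness encourages contact. A nonporous glaze should prevent the dose from soaking away, but it does not ensure that the deposit dries as it does inside a rolled bottle. Clothianidin uptake depends strongly on whether it stays in the oily MERO film or crystallizes, and an open tile may change that balance.

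If contact or uptake is poor, fully susceptible mosquitoes could survive in large numbers. All three batches would agree because each would repeat the same underexposure. The diluent controls show only that the handling is harmless. Nothing in the design shows that these tiles can kill, so strong resistance and failed delivery could both produce the reported figures. Resistance remains a real possibility, but acting on this result could discard a working insecticide from a short list of alternatives.

The group should report that resistance is unconfirmed and advise holding the purchase decision for one prompt retest, using local females and a susceptible strain side by side in the validated bottle assay. If the susceptible strain dies as expected and local mortality stays below 90%, the district should replace clothianidin. If both are killed, it should buy clothianidin again. The tile result alone does not justify a switch.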